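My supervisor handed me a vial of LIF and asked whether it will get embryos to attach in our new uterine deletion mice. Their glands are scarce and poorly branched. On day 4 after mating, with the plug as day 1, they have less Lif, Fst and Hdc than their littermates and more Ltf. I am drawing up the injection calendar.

These uteri respond weakly to progesterone, so they may become ready late, and the usual day 4 injection could fail through timing alone. I'll check whether Fst, Hdc and Ltf reach day 4 control levels by day 5, because that lag has been shown in just one line. If so, I'll inject 50 µg LIF intraperitoneally at 09:00 on day 5 and count blue bands on day 6 against vehicle-treated mutants. If embryos attach but decidualize poorly, I'll induce diapause to test whether longer progesterone exposure before LIF corrects it.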